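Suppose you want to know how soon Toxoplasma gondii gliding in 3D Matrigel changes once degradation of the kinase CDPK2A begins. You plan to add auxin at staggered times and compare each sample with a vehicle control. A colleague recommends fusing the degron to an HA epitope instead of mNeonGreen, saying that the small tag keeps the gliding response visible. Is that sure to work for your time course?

**Question 1. Does the HA version reveal a gliding response that the fluorescent version can hide?**

Yes. CDPK2A parasites carrying the degron and HA glide as often as their untagged parent, and auxin cuts the moving fraction by about half. In at least one line with a C-terminal mNeonGreen degron, that fraction is already low and auxin takes it no lower, even though the kinase is depleted and egress, plaque formation and competitive growth respond. A time course in such a line could look flat because there is no further drop to time.

**Question 2. Does choosing HA guarantee a normal starting point?**

No. Even without auxin, HA-tagged parasites make smaller plaques and lose to wild type in competition. The gliding advantage probably comes from sparing the kinase the burden of mNeonGreen, but differences in line construction could also explain it, so your own line needs testing. You also lose live imaging of the protein and fluorescence checks of its loss in single cells.

**Question 3. How should you set up and interpret the experiment?**

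Build the HA degron line and confirm depletion by anti-HA immunoblot, starting with 500 µM auxin (IAA) for 3 hours. Then run the tagged line and its untagged parent, each with vehicle and auxin, in your exact Matrigel assay over at least three biological replicates. Score the fraction moving, since speed misses the defect.

Keep the line if it matches the parent without auxin, or if auxin affects it more than it affects the parent. If its baseline is low, report that the effect may be understated. If it starts low and shows no such response, the result is inconclusive, and because it already has a short epitope you need an independent perturbation.

Once the line passes, go ahead with the staggered treatments, pairing each gliding time point with an immunoblot sample.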